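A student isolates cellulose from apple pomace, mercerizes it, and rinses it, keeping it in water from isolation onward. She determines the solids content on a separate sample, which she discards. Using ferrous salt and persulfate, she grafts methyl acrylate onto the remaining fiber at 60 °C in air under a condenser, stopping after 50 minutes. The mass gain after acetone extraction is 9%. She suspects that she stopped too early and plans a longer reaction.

1. When does poor grafting call for a day's preliminary soak?

It does when mercerized fiber has been dried and then reacted directly, since drying probably closes its pores.

2. Does that explanation apply here?

It does not, because the fiber she reacted was never dried. Her short reaction is the natural suspect.

3. What should she do next?

She should proceed as planned, allowing two hours at 60 °C with everything else unchanged. After extraction and drying, she should divide the gain by the starting dry-equivalent mass and multiply by 100.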